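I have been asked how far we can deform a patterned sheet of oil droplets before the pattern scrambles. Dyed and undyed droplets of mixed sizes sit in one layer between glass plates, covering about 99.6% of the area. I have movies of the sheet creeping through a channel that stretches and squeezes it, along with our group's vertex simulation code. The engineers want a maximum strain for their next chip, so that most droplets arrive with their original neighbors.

First I must measure how long a contact is when it gives way, because the strain limit depends on that length. The usual cutoff for a neighbor exchange assumes that the watery junctions at either end touch, at a center separation ℓ = α√((1−φ)/ρ), with α ≈ 2.0, packing fraction φ and ρ droplets per area. But contacts can collapse abruptly with about one junction width of flat interface left, even without adhesion. That roughly doubles ℓ. With the default, I would promise the engineers too much safe strain.

I will start from one junction width and calibrate.

1. I will follow many exchanges, recording flat length, junction width and center separation at the onset of rapid collapse. I need extra movies at other frame rates and shear rates to test that threshold.
2. I will measure φ at the droplet equators in each movie, since packing strongly affects yielding and may drift.
3. I will triangulate the centers, assign each triangle a tensor Q along its long axis with magnitude ln(aspect ratio)/2, and average by area.
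4. I will compute the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate. The derivative follows the flow, and both terms get time averaged before division.
5. With q = sign(Vxx)Qxx, I will fit f = 1 − 0.5 exp[(q−Q*)/λ] for yield elongation Q* and width λ. Integrating dQxx/dt = fVxx should recover the observed shapes.
6. I will simulate several cutoffs quasistatically with our size spread and strain amplitude, fit α to the measured Q*(φ), and compare with the images.

Only then will I simulate the chip and find the strain where exchanges become too frequent. The code is unreliable above ℓ√ρ ≈ 0.3, so an α of 4.4 requires φ above about 0.995. Wetter batches need direct imaging. The starting estimate rests on one emulsion system, so a different plate gap needs recalibration, and my limit will apply only while droplets relax faster than they are sheared.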